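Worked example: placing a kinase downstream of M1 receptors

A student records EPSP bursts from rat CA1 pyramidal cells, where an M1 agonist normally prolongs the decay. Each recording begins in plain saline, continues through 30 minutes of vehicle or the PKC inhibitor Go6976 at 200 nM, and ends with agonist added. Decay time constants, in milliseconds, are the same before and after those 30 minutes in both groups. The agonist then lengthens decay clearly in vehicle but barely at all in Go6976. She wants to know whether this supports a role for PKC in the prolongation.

The standard analysis expresses decay in agonist relative to decay just beforehand, and its weakness is that it hides anything the inhibitor has already done. That matters with CK2 inhibitors such as TBB, which prolong EPSPs by themselves, even when apamin has blocked SK channels. An M1 agonist may then have little room to slow decay, and so looks blocked while it continues to inhibit SK current. In that case, kinase dependence must be tested on apamin-sensitive current under voltage clamp.

Here, however, the student followed each cell from plain saline into inhibitor, and the raw time constant stayed where it was. There is no shift for normalization to hide, and the agonist has equal room to act in both groups. The standard analysis is appropriate.

1. Average several sweeps from the end of the vehicle or inhibitor period, and several more once the response to agonist has settled.
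2. Fit the decay after the last EPSP of each averaged burst, using the same fitting rules throughout, to obtain the time constant τ.
3. For each cell, calculate percentage slowing as 100 × (τ_agonist − τ_before)/τ_before.
4. Estimate the difference in slowing between Go6976 and vehicle, with a confidence interval.
5. Report the raw time constants alongside the percentages, including those from plain saline.

If the interval shows clearly less slowing in Go6976, she can report that the data support a role for PKC in prolonging the EPSP. Her question concerns the EPSP itself, and these recordings address it without a change of readout.

Laboratories differ in what they find with kinase inhibitors, including those against CK2. When you move to another compound or preparation, check its effect on raw decay for yourself, as this design did.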